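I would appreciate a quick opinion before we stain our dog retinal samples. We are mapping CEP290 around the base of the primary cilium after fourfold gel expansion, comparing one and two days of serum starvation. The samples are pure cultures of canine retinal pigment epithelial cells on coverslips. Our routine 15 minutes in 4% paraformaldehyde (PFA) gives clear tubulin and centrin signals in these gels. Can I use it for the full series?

A routine 15-minute fixation has a weakness in dog retinal tissue, where it leaves photoreceptor outer segments damaged after expansion. Imaging those calls for 3 hours in 4% PFA and 24 hours in 2%. Your pigment epithelial cultures have no outer segments, so go ahead with your existing protocol. There is no reason to assume that cultured cells would tolerate the longer treatment equally well.

Fix both starvation groups identically, scale distances by each gel's ratio of final to initial diameter, and map CEP290 against tubulin and centrin.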